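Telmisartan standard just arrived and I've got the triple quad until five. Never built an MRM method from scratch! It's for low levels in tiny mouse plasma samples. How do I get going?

Dissolve it at 1 mg/mL in DMSO, dilute to about 100 ng/mL in 50:50 acetonitrile and water with 0.1% formic acid, and infuse in positive ESI. Find m/z 515.2, optimise the cone or fragmentor voltage, then collect product scans at 20 to 60 eV. Expect 276.1 and 497.2. Optimise each collision energy, favouring 276.1 for quantification because water loss is less selective.

Next, try a 50 mm C18 at 0.4 mL/min, running 20 to 95% acidified acetonitrile over three minutes with 50 ms dwells. Tune the source at that flow.

Before five, run 0.05 to 100 ng/mL standards, then blanks, as telmisartan carries over. For plasma, start by precipitating 10 µL with 40 µL acetonitrile containing deuterated telmisartan, and dilute the supernatant with equal water before injecting.

If sensitivity falls short, flush and try 1 mM ammonium fluoride instead of formic acid. It can greatly increase sartans' positive mode signal, but check with a low standard, as instruments differ.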